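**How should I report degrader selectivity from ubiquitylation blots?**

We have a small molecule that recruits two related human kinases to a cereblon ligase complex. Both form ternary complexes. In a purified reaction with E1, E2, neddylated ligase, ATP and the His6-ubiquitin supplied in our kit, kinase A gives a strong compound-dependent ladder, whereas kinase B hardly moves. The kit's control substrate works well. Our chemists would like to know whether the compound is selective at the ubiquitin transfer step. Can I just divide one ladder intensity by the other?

**Best answer**

Before calculating anything, repeat the comparison with untagged ubiquitin. The His6 tag can interfere heavily with modification of one substrate yet have little effect on a second substrate of the same enzyme. You could be crediting your compound with selectivity that comes from the kit. Its control only demonstrates that the control protein accepts tagged ubiquitin.

Support for this effect is limited to qualitative observations with an SCF ligase, so its relevance to cereblon needs testing. Here is how to do that.

First, give each kinase both forms of ubiquitin in separate tubes at equal concentrations. Hold the compound, kinase, E1, E2, ligase and ATP concentrations fixed. Run vehicle and no-ligase controls. You can add Flag-ubiquitin to ask whether another tag behaves similarly, but keep untagged ubiquitin as the reference.

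Second, collect a time course, quenching with SDS sample buffer at around 0, 2, 5, 15, 45 and 90 minutes. Blot with antibodies against the kinases.

Third, measure the remaining unmodified kinase, U, within the detector's linear range. Plot conversion, 1 − U(t)/U(0), and obtain the initial rate that depends on ligase and compound. Dividing ladder intensities would mix antibody performance into your answer.

Fourth, see what removing the tag did:

- If B alone gets faster, at least part of the apparent selectivity came from the tag.
- If A and B gain similarly, the tag or the kit's ubiquitin stock is probably impaired in general.
- If neither gains, look at E2 choice, B's folding and its recruitment under the reaction conditions. Real selectivity becomes more plausible once those are checked.

Give the chemists the ratio of initial rates obtained with untagged ubiquitin, and state which E2 you used. Your positive result for A stands provided it requires the ligase. Selective degradation still has to be measured in cells.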